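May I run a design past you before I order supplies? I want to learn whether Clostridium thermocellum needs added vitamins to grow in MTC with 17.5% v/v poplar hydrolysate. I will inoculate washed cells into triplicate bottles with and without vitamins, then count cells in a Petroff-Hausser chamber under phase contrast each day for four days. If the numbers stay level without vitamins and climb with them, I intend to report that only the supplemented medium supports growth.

You are counting cells under a microscope, and that makes your interpretation sound. Flat curves in this medium are suspect when they come from OD600 read against an uninoculated blank. C. thermocellum can lighten the liquid enough to read below that blank, as shown by negative readings and visible fading, though not by color measurement, and the lost absorbance can mask new cells. A chamber count has no absorbance term. Whether the color changes through breakdown of compounds or through pH or redox shifts, the number of cells on the grid is the same.

Go ahead with your design. Mix each bottle and sample it at inoculation and then daily. Load the chamber, count a consistent set of squares, and calculate cells per mL as the number counted divided by the volume over those squares in mL, multiplied by any dilution factor. Plot each bottle on a logarithmic axis against time.

If the supplemented bottles climb while the others stay level, report that detectable growth over four days required added vitamins, and keep them in your recipe.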